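When does a missing signal mean a missing object?

In X-ray scattering, a peak at 4.8 Å is the accepted sign that peptides have lined up into β-sheets. Some fibrils contain sheets yet give no such peak, possibly because they pack at a slant. Infrared spectroscopy still reveals them.

On protein blots, an antiserum can fail when its target carries a fatty acid near the binding site, possibly through masking. An antibody against a distant site still finds the protein.

The mechanisms differ, but each method is blind to one variant.

**Exercise**

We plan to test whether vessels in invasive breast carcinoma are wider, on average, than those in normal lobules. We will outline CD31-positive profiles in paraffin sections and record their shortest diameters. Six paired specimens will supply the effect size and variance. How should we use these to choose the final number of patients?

**Solution**

One signal determines what gets measured, so any variant without it is left out of the average. CD31 stands where the peak and antiserum stood, and fine lobular capillaries are the variant at risk. Omitting them would raise the normal mean diameter, shrinking or reversing any tumour excess. The power calculation would inherit that error.

Most normal lobular capillaries can stain for CD36 while appearing negative for CD31 and von Willebrand factor. Carcinoma vessels usually carry CD31 without CD36. Because agreement between laboratories is incomplete, check by staining the six pairs for both. Exclude adipocytes, merge pericytes with their vessels, and validate CD36-only profiles by red cells and laminin sheaths. Base the sample size on per-patient differences calculated from vessels carrying either marker.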